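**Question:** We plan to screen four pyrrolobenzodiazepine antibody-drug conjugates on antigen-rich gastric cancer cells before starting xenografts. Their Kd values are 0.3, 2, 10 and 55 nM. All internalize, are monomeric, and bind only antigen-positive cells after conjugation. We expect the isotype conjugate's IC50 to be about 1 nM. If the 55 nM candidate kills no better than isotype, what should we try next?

**Best answer:** Most people would suspect that conjugation had ruined the antibody, but your cell binding after conjugation answers that.

Look instead at your negative control, which is lethal in its own right. Whenever the reference condition generates the response being scored, a real effect can vanish into it. Plant biologists meet this when the calcium in an ordinary buffer sets off nuclear calcium signals in the cells around leaf pores, obscuring responses to a hormone.

Your background probably comes from cells drinking in conjugate, or from free payload. It kills half of them at 1 nM, where occupancy, C/(C + Kd), is 77% for your tightest binder and under 2% for your weakest, ignoring avidity. The weakest would look useless without having had a fair test. The botanists can leave out their calcium, but you can't measure killing without your payload.

Try it in mice. A fast-dissociating, moderate binder can fail even a lenient isotype cutoff and still give the best tumor control, probably because tight binders get trapped near vessels and cleared through their target. The evidence is narrow, so yours isn't guaranteed to win.

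Advance all four on binding and internalization, alongside isotype, with matched loading and equimolar doses. Keep cutting the dose about threefold, since high doses hide differences. Sample blood for three weeks or more, and follow tumors for six to seven weeks to see which stay suppressed.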